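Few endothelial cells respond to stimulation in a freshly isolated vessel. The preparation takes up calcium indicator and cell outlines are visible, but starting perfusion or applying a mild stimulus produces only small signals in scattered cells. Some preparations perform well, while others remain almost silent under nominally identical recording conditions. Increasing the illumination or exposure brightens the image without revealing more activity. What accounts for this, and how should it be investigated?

The likeliest explanation is endothelial injury before recording, since damaged cells can still load indicator. Apply a maximal agonist, such as 10 µM acetylcholine, then ionomycin. A widespread agonist response suggests your usual stimulus is too weak or its pathway is selectively suppressed, a response only to ionomycin suggests impaired signalling, and no response to either suggests dye trouble or cells already full of calcium.

Work through the causes in this order:

1. The vessel may be injured during killing or dissection. Compare good and bad days by killing method, drug brand, operator and delay, asking the animal unit what actually happened. Cervical dislocation can damage carotids, even when used only for confirmation, and anaesthetics or CO2 can alter responses. Standardise the method, and avoid stretching, pinching and luminal air. Propidium iodide will reveal damaged patches.
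2. Loading may be excessive or incomplete. Too much indicator buffers small signals, so try 2 to 5 µM for 30 minutes, followed by a 20-minute wash.
3. Solutions or delivery may vary. Make fresh agonist, check calcium, pH and temperature at the tissue, and confirm with dye that flow reaches it.
4. If flow fails but 100 nM acetylcholine works, suspect the euthanasia drug. Some pentobarbital formulations (Pentoject, but not Euthatal) can silence flow responses in rat carotids despite washing. This is uncertain in other vessels and species, so compare your product with CO2 in a few animals.

Turn the illumination back down, as extra light adds phototoxicity. If the cause remains unclear, run a second artery from a distant site in the same animal. Failure of just one points to local trauma, while failure of both points to the animal, drugs given, loading or solutions.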